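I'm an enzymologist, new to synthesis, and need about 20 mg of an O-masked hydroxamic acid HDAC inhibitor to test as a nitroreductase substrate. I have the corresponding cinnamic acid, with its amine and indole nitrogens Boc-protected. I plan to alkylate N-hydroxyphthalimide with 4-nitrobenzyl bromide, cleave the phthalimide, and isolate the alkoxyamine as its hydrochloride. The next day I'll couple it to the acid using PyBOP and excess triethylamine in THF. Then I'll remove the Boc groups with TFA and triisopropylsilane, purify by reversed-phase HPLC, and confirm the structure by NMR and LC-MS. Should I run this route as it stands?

The phthalimide route assumes that the liberated alkoxyamine survives isolation. Some analogues bearing electron-rich or otherwise labile arylmethyl groups may not, but O-(4-nitrobenzyl)hydroxylamine hydrochloride is a stable solid, so overnight storage is of little concern. It is also sold commercially, which could save two steps.

The coupling requires a free nucleophile and no serious competitor. Excess triethylamine releases the alkoxyamine from its salt, and both nitrogens on the acid are protected. Conjugate addition to the cinnamate should be much slower than attack on the activated ester. Triethylammonium chloride is poorly soluble in THF, so a cloudy mixture would not signal failure.

Deprotection depends on the mask outlasting the Boc groups. Acid removes benzyl groups most readily when they form stabilised cations, and the para nitro group strongly disfavours that. Triisopropylsilane should leave both the nitro group and the nitrogen to oxygen bond intact. Silanes in TFA can reduce indoles to indolines, but this is mainly a problem with triethylsilane, and the bulkier reagent is the usual choice for limiting it. The indole Boc group may leave more slowly than the one on the amine, sometimes lingering as a carbamic acid that decarboxylates in aqueous solution.

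Finally, the product should tolerate acidic reversed-phase HPLC, and the nitrobenzyl group should separate it well from any free hydroxamic acid that could confuse the enzyme assay.

The route is very likely to work, so run it as planned. Following the deprotection by LC-MS until the species 100 and 44 mass units above the product have gone is sufficient care.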